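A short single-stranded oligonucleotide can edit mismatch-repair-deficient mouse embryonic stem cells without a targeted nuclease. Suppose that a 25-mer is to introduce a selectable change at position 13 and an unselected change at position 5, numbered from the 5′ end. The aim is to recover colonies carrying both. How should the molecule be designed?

Left unprotected, the outer change reaches only about one selected colony in ten. The oligonucleotide is cut internally, so shielding its 5′ end does not help. Instead, make linkages 5–6, 6–7 and 7–8 phosphorothioates and position 13 a locked nucleic acid, which raises retention to roughly nine in ten. The gain may vary with the locus. At a new target, transfect with and without these linkages, count colonies per cell plated and sequence about 20 from each. Keep the plain design if it suffices, and choose protection if it clearly improves retention with adequate yield.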